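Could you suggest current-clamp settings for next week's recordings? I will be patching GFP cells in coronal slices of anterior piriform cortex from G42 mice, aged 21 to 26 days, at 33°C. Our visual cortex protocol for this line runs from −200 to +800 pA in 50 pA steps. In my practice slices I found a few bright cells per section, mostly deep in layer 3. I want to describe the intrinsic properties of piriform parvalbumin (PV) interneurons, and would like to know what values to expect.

Plan for high-resistance, adapting cells. G42 labels fast-spiking PV cells in neocortex, but its piriform cells are not fast-spiking. The transgene marks only a subset of interneurons, and scarce, deep labeling like yours warns that the subset may have changed.

Expect roughly 450 MΩ, a 1.0 ms spike half-width and a maximum rate of 70 Hz, with wide scatter. Neocortical values would put resistance about sevenfold too low and firing rate threefold too high, so widening your usual ranges will not be enough.

1. Compare GFP density and depth with PV staining or a PV-Cre reporter in piriform cortex.
2. Set each increment to the desired voltage change divided by input resistance. Your 50 pA step would move these cells by more than 20 mV. Use 5–10 pA for passive properties and about 10 pA near rheobase, which may be only 70 pA. Sampling at 20 kHz is adequate, but go faster for fast-spiking controls.
3. Patch neocortical GFP cells in the same slices. If they fire fast as usual, poor tissue or technique is unlikely to explain the slow piriform cells.
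4. Record piriform PV-Cre cells under matching conditions. Expect around 75 MΩ, 0.4 ms and 190 Hz.
5. Measure resistance, time constant, rheobase, half-width, maximum rate, sag at −50 pA, last/first interspike interval ratio and interval variability. Standardize each across the pooled cells as z = (value − mean)/SD, then cluster with Ward's method. If G42 cells group separately, report them as a separate population.
6. Stain for PV, because its expression in piriform G42 cells is unsettled.

These expectations rest on limited evidence from young mice, and rheobase is especially rough, so check them against your first cells. For a general description of piriform PV interneurons, use PV-Cre, whose labeled cells there are about 95% PV-positive.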